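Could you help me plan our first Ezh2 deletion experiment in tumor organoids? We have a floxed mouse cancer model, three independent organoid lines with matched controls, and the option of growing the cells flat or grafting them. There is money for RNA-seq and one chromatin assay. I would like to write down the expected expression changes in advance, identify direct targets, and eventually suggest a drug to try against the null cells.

Make your predictions from organoid evidence, because the responding genes depend on how cells are grown. The textbook expectation is Hox derepression. In KRAS-driven, Trp53-null lung adenocarcinoma, that holds in monolayers but fails in organoids and tumors. Null organoids lose most H3K27me3 peaks yet keep the mark at Hox, Sox and Nkx promoters. Slower division may allow EZH1 to maintain it, although this is unproven.

1. For a comparable model, write down that Hox clusters will be silent in both genotypes and that tissue-lineage genes will change, as Foxp2 rises in lung.
2. Sequence flat cultures and sorted tumor cells alongside the organoids, and measure their S-phase fractions. Compare null with control inside each system. Signatures can move in opposite directions and vanish when pooled.
3. Read the raw Hox counts before removing low-count genes. Call silent genes unexpressed and ignore their fold changes.
4. Establish deletion by blotting for EZH2 and total H3K27me3. Never reject a line because Hox stayed off.
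5. Spend the chromatin budget on organoid H3K27me3. Shortlist genes that rise in organoids and sorted tumors, at log fold change above 0.5 and FDR below 0.05, and whose peaks vanish or drop at least twofold. Expect many differentially expressed genes to show no such loss.
6. Add EZH2 back. A methylation-dependent target should be repressed by the normal enzyme but not by a catalytically dead version.
7. Try drugs in organoids and grafts, matching exposure times where possible. Flat cultures may miss a vulnerability, such as increased BET inhibitor sensitivity.

The Hox evidence comes from a single model, and medium may matter as well as geometry, so let your own counts and maps test the prediction. Don't extend it to Eed or Suz12 deletion, which disables all PRC2, or to EZH2 inhibitors, which can remove more peaks.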